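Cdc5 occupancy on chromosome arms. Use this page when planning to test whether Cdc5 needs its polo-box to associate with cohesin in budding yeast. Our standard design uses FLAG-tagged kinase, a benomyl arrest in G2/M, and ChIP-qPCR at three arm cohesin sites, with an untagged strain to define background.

Most people first try the phosphate-pincer mutant H641A/K643M. It retains about 50–70% of the signal, although recruitment almost wholly requires docking on Scc1.

1. Use W517F/V518A/L530A, which removes nearly all recruitment. It cannot sustain growth, so supply repressible wild-type CDC5.
2. Compare soluble protein by Western blot. If the substitutions disturb folding, even normal amounts could mislead.
3. Test Scc1-S183A/S194A/S195A/S219A/S220A, checking that it still binds chromosomes. This displaces Cdc5 without altering the kinase.
4. Base your conclusion on these two mutants, and record the pincer allele as partially functional.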